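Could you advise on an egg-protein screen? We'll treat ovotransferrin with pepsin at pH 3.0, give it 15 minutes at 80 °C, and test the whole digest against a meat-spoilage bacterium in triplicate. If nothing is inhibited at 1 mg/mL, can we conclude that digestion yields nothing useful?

You would be letting a heated mixture speak for an unheated one. Components differ in what they can withstand, so some may fail while the bulk remains. In cell culture, for instance, preheating serum reduces the carrier-bound form of the signal Wnt3a, probably by damaging the carrier, while other forms persist.

Your negative could therefore discard a good candidate. That is only a suspicion for ovotransferrin, but heat-stopped lactoferrin digests can be about twentyfold less antibacterial than those stopped by pH, despite the heat stability of their peptide lactoferricin.

Split each digest, heat half, and take the rest to pH 8.0 with 1 M NaOH. Equalise pH and salt, then compare dilution series. If heating matters, the unheated half should repeatedly inhibit at a quarter of the concentration or less. Test that half before dropping the protein.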